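A microscopist naturally assumes that adding rapamycin will snap a suitably tagged protein onto its membrane anchor. It usually does. But try it with DAAM1, which helps build actin, and very little arrives, probably because it is caught on existing filaments. You could easily call a capable protein inactive.

A yeast geneticist makes a similar bet when moving Cas9's nuclear targeting signal onto another nuclease, MAD7. In Komagataella, editing is poor, and usually improves greatly with a signal from the yeast's Set7 protein. Better nuclear entry may be the reason, although that is untested. Both people have taken a journey for granted because other proteins manage it.

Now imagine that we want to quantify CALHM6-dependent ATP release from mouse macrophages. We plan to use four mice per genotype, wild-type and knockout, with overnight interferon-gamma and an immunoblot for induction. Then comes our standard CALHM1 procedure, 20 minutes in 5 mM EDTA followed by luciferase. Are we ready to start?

Ask yourselves what in that plan tells us where the protein is. Nothing does, and a protein that hasn't arrived gives the same blank as one that cannot function. CALHM1 is our reassuring precedent, as Cas9 was. CALHM6 is our DAAM1, probably sitting inside the cell until something recruits it, although we can't blame actin here. We would see a handsome band and matching genotypes, and wrongly declare CALHM6 irrelevant.

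So we need to change the assay, because briefly removing calcium gives no detectable ATP release through CALHM6. Leave resting cells in their ordinary medium, calcium included. Stimulate with 50 µg/ml poly(I:C) and 100 ng/ml LPS, and add 1 mM ARL 67156 from the outset so that slowly released ATP survives. Give control wells just that inhibitor. Then wait three hours, with no washes, and compare how far ATP has risen in each genotype.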